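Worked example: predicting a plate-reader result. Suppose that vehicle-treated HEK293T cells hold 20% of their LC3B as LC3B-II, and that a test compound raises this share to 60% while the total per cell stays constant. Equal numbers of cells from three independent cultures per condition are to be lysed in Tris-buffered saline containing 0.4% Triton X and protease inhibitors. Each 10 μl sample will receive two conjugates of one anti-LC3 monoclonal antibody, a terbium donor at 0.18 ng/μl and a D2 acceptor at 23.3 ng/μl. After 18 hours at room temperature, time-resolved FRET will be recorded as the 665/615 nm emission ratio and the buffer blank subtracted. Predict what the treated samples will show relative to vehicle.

FRET occurs only when a donor and an acceptor lie within roughly 10 nm of each other. Both conjugates recognise the same epitope, and each LC3B molecule has one copy of it, so a signal needs two LC3B molecules side by side. LC3B-II provides this because its lipid anchor concentrates it on autophagosomal membranes, and it is read in the membrane-derived clusters that remain after mild lysis. Acceptor antibody outnumbers donor by about 130 to 1, so an antibody next to a bound donor will nearly always carry an acceptor.

Could soluble LC3B-I also give a signal? If it contributed as much per molecule as LC3B-II, the assay would report total LC3B and the two conditions would look alike. The antibody can bind LC3B-I, but this form is essentially monomeric, so each molecule carries either a donor or an acceptor. That leaves chance proximity in solution. At 23.3 ng/μl, the acceptor IgG is roughly 150 nM, which corresponds to a spacing of about 200 nm, far outside FRET range. The small background from diffusional encounters also occurs in the buffer blank and is subtracted. LC3B-I does occupy some antibody, but total LC3B is the same in both conditions, so the fraction of donor bound to LC3B-II should simply follow that form's share of the total.

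The signal therefore follows LC3B-II. With equal cell numbers and constant total LC3B, the amount of LC3B-II per well rises by 60/20, or threefold. The precise change in FRET also depends on how closely the molecules are packed, so this is an approximate guide to its size.

**The treated samples will show a clearly higher blank-subtracted 665/615 nm ratio than vehicle, roughly threefold.**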